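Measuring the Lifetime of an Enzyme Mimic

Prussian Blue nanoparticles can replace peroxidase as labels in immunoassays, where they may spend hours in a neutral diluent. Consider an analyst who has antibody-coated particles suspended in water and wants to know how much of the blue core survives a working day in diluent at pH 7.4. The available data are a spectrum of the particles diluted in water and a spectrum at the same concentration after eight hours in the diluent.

Two processes separate these spectra. The first is a reversible equilibrium, probably involving loss of protons from water bound to surface iron. It is complete within seconds of transfer to pH 7.4, moving the peak to a shorter wavelength and reducing its height by about a fifth. The second is decomposition, which takes hours. Comparing diluent with water lumps them together, so a label that is nine tenths intact would seem only about seven tenths intact.

The difference in speed provides the remedy. A reading taken in the diluent immediately after mixing includes the equilibrium change but almost no decomposition. It is therefore the proper 100% reference.

1. Bring the diluent to working temperature and zero the spectrophotometer on a particle-free portion.
2. Select one wavelength, preferably the maximum measured in diluent, typically around 685–690 nm.
3. Mix the stock into the diluent and read within one minute. Obtain this value, A₀, separately for every replicate and every diluent.
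4. Follow the first few minutes closely. If absorbance keeps falling rapidly, estimate A₀ by extrapolating these readings to the mixing time.
5. Read the same samples through the day, verifying that the pH stays constant.
6. Calculate percent remaining as 100 × Aₜ / A₀, where Aₜ is the later reading and both values are blank-corrected.

A suspension in water serves only as an independent control of stability.

The size of the initial change is not well established across coatings and should be measured for each preparation. Its reversibility can be tested by returning a newly mixed portion to the pH of the stock and allowing for the added volume. A restored spectrum supports an equilibrium, whereas incomplete recovery points to real loss. The adjustment should not end near pH 5, where protein-coated particles may aggregate and scatter light.

The resulting percentage is an optical proxy for intact cores. It does not detect damage sustained before dilution or establish that the antibody still binds.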